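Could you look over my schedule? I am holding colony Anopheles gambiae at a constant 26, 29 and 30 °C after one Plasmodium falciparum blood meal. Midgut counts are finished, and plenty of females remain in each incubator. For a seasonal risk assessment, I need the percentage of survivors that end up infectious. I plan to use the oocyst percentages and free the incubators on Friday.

Keep those females, because you need their salivary glands. At 26 °C, almost every oocyst carrier will become gland-positive. Above 28 °C, established infections increasingly fail, and at 30 °C your plan could overstate infectiousness about sevenfold, although that factor rests on limited evidence.

Dissect 10–60 females per incubator daily, favouring larger samples in the heat, until sporozoite prevalence stops climbing. For each temperature, calculate conversion as C = final sporozoite prevalence / oocyst prevalence. Give C its own temperature-dependent term, apart from development time. Your eventual infectious percentage is the oocyst percentage multiplied by C.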